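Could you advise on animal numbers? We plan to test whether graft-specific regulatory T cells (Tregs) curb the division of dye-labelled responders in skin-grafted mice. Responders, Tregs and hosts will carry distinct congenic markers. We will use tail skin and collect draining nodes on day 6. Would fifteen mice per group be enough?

Mistaking unlabelled Tregs for divided responders is the usual fear, but your markers prevent that. My concern is measuring production once, in a compartment that things can leave. Slower departure then resembles greater output. Damaged microglia offer an example: a line leaking less cytochrome c from its mitochondria can hold more in its cytosol, probably because it exports less.

Your node could mislead similarly. In viral encephalitis, antigen-specific Tregs appear to retain divided responders, so an early node can show more cells and more dye dilution despite suppression. If grafts behave alike, which needs checking, extra mice would only make the wrong answer more precise.

Spread your fifteen over three consecutive days, five per group daily. Choose those days with a responder-only pilot, covering early division, splenic arrival and declining node counts. Then judge suppression from absolute counts and dye profiles in node, spleen and graft together.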